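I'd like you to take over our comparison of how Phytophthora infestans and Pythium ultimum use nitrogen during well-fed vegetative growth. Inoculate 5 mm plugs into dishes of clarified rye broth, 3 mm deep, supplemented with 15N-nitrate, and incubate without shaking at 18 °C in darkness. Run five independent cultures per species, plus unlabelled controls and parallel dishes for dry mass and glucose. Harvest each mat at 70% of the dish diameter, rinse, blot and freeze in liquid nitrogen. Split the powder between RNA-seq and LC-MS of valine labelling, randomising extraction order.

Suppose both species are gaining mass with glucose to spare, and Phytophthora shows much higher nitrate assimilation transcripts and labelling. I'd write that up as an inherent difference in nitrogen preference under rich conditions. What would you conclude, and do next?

Before labelled nitrate reaches valine, it must be taken up, reduced to ammonium and passed through glutamate. Along the way it mixes with unlabelled nitrogen from the rye's amino acids and peptides, and valine can also arrive ready-made. Our labelling therefore depends on what else remains in the broth. So may the transcripts, since preferred nitrogen sources commonly repress nitrate assimilation.

Some worries fall away quickly. Nitrate clinging to the mat cannot masquerade as labelled valine, and the unlabelled controls cover natural isotope abundance. Broth only 3 mm deep limits oxygen shortage, while rising mass and spare glucose argue against carbon starvation or stationary phase.

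However, neither observation tells us that organic nitrogen is still plentiful. Pythium typically races across a dish in a few days, whereas Phytophthora takes considerably longer. At 70% of the diameter, they may differ greatly in biomass and will have fed for different times from a shallow, unstirred supply. Phytophthora could have drawn down the accessible amino acids and switched to nitrate, continuing to gain mass with glucose left over. Pythium might be harvested before reaching that same switch.

That would give us higher transcripts and higher labelling even if both species had identical preferences. Agreement between the two measurements offers little reassurance, because depletion would drive both. An inherent difference remains plausible, but we have not shown that the organisms were facing the same choice when we froze them.

I would conclude that Phytophthora drew more of its valine nitrogen from nitrate in these cultures, with a substantial risk that this reflects the state of the medium. I am confident the design cannot separate the explanations, though unsure which is right. I would make two additions. First, measure amino acids, ammonium and nitrate over time in the parallel dishes. Second, repeat the comparison with frequently renewed broth and an equal, short labelling pulse. If the gap persists while organic nitrogen stays demonstrably abundant for both, we can reasonably call it inherent.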